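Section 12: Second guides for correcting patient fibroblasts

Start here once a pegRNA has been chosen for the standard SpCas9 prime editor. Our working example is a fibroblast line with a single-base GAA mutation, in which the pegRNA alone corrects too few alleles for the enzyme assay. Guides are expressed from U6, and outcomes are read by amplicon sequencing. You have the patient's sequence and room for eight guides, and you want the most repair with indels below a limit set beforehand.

1. Search the edited sequence for NAG PAMs as well as NGG. Write out both alleles, then list 20-base protospacers preceding either PAM on the strand opposite the pegRNA protospacer. Weak NAG recognition can give a useful nick, whereas searching NGG alone often finds nothing overlapping the edit.

2. Mark a guide as PE3b if the edit alters its protospacer or creates its PAM. Such guides act mostly after editing, avoiding the simultaneous nicks that promote indels, so no minimum spacing applies. Turning NAG into NGG is only partly selective, because the original allele is already a target.

3. Give PE3b guides of both PAM classes the first slots. Favor new PAMs and edits within about ten bases of the PAM, as distant mismatches are often tolerated. Break ties in favor of NGG. Experience with NAG is slight: some guides may be inactive, and a single-base edit may discriminate poorly.

4. Use leftover slots for NGG guides nicking about 40–100 bases away on either side. These PE3 guides rank lower because they also nick unedited DNA.

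5. If a spacer has G second but not first, consider trimming it to 19 bases instead of adding a G for U6. This advice is extrapolated from pegRNAs.

6. Sequence replicates with untreated and pegRNA-only controls. From fractions of correct, indel-free reads, calculate correction = (treated − baseline)/(1 − baseline). This discounts reads already correct in untreated cells.

7. Among guides under your indel limit, select the highest correction-to-indel ratio. Require a gain over pegRNA alone, since doing nothing also produces few indels. If nothing passes, omit the nick.

8. If editing remains clean but low, try non-nicking guides with 14–15-base spacers, about 30–60 bases from the pegRNA on either strand. Expect roughly a doubling at best, and recheck indels.

Do not assume NAG works for pegRNAs. Other Cas9 variants need their own PAM rules.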